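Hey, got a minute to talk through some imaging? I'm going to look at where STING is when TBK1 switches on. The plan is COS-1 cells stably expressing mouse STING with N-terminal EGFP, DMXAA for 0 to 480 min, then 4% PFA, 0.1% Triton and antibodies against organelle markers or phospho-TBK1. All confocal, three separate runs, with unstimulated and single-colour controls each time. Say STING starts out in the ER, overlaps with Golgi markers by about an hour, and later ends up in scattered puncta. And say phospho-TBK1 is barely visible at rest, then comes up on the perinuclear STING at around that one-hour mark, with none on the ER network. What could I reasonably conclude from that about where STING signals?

Let's draw the ER, Golgi and late puncta, and ask whether the green protein travelling between them works. EGFP is bulky and could impair STING, but ours leaves the ER after DMXAA and acquires a phospho-TBK1 signal. DMXAA activates mouse STING and is not expected to activate the monkey protein, so endogenous COS-1 STING is a poor alternative explanation. The tag might shift the timing, but a dead fusion wouldn't give us this pattern.

Could concentrated EGFP bleed into the phospho-TBK1 channel? Our single-colour controls answer that, provided they include stimulated cells at the same settings.

Then we have visibility, since a signal spread over the ER is harder to see than one packed beside the nucleus. We can't exclude a little ER activity, but for that to be the main source, TBK1 would have to be substantially phosphorylated before STING arrives. Nothing here suggests that, and comparing phospho-TBK1 per unit EGFP in the two regions at early times would check it using the same images.

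We can reasonably conclude that STING-associated TBK1 activation appears after ER exit, in the Golgi region, at about an hour, making that the likely main signalling site in these cells. Confocal overlap in that crowded area won't cleanly distinguish Golgi cisternae, the trans-Golgi network and neighbouring endosomes. To add that reaching the Golgi is required, we would block ER exit, for example with brefeldin A, and look for loss of phospho-TBK1.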